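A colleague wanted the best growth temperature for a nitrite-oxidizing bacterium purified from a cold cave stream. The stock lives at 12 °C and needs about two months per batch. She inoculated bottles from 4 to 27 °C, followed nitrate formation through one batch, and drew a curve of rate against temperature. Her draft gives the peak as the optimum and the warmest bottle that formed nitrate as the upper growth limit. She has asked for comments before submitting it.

Running one batch per temperature and picking the fastest is what most people would do, but it can put both numbers too high. A slow, cold-adapted organism may start well at a temperature it cannot sustain. A single extra subculture will not settle the matter, because slowing can continue past the second passage. Each passage allows only about log2(1/f) doublings for an inoculum fraction f, or 2.3 at 20%.

I recommend the following before submission.

1. Start triplicates at every temperature from one active stock, and measure carried-over nitrate on day zero. Use intervals of 2–3 °C around and above 12 °C.
2. Sample warm bottles about twice weekly and cold ones every two to four weeks, adjusting to their pace.
3. Take each rate from the exponential segment of ln(nitrate) against time, and note final nitrate. Warmer bottles that stall sooner and with less product are inhibited, however quickly they began.
4. Most importantly, take the apparent peak, its neighbors and a 12 °C control through at least three passages. Use the same dilution and nitrate concentration at every transfer.
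5. Graph rate by passage. Exclude temperatures at which rate or final nitrate keeps dropping relative to the control. Add passages where the trend is doubtful, and fit no curve until rates settle.
6. Give the fastest stable temperature as the optimum, even if it is also the warmest stable one. Describe short-lived activity separately.

She should allow a year or more for the cold bottles, check small nitrate gains against uninoculated medium and for evaporation, and count cells before claiming growth at either extreme.

The evidence for this delayed decline is thin and comes from an ammonia oxidizer, so she cannot simply subtract a few degrees. The passages will show whether her bacterium behaves similarly. If its rates hold, her original optimum stands.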